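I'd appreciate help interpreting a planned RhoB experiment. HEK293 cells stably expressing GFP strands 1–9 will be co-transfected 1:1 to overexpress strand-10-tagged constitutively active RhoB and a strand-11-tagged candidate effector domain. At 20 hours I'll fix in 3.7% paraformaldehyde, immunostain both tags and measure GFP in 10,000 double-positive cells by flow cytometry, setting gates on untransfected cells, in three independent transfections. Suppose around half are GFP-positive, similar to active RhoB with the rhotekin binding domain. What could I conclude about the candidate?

The fluorescence here requires strands 10 and 11 to be held close enough, for long enough, for strands 1–9 to capture them and mature a chromophore. So I ask what I would see if the candidate did not bind RhoB at all. Overexpression increases chance encounters, assembled GFP is essentially irreversible, and untransfected cells define autofluorescence without measuring that background. However, the two short strands have very little affinity for each other, and neither complements strands 1–9 efficiently alone. That three-part requirement is why this system has much less spontaneous assembly than conventional two-fragment reporters. Chance would have to light up half the double-positive cells within 20 hours, matching a real effector. For a soluble nonbinder, I would expect only a small, dim fraction among the highest expressers.

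Crowding could be more serious if the candidate independently concentrated on the same endosomal or plasma membranes as prenylated RhoB. Nothing described suggests that, so I would give it weight only if the domain has a lipid anchor or membrane-binding region.

I also consider what the match to rhotekin means. Because assembly traps complexes and signal accumulates, moderate and strong binders can produce similar positive percentages. The percentage also depends on how much of strands 1–9 each cell expresses. This limits any ranking of affinity, but does not undermine the positive result.

I would conclude that the candidate very likely associates with active RhoB in these cells, making it a credible effector domain. I could not yet claim equal affinity to rhotekin, direct contact or interaction at endogenous levels. To establish that it prefers the active state, I would compare inactive RhoB T19N at matched tag staining, which would also put a number on the background.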